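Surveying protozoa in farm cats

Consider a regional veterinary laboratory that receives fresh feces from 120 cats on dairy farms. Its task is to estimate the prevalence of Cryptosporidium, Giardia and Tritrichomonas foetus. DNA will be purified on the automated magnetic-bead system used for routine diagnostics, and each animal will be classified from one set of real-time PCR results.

Cat feces contain PCR inhibitors that can follow DNA through bead purification in nearly every specimen. Direct extraction therefore tends to miss light infections. Chloroform:methanol dissolves fecal lipids but very little DNA, so washing before lysis can shorten the amplification delay by about three to four cycles while preserving the target.

Using a fume hood and resistant tubes, combine 100 mg of homogenized feces with 1 mL of the solvent at 2:1 by volume. Agitate for 30 seconds, vortex for 10 seconds, and centrifuge for 5 minutes at 2,000 rpm. Remove both phases as halogenated waste, leaving all solid matter. Dry this at 40°C for at least 10 minutes, until no solvent remains, and extract it normally.

Experience is confined to one platform, and already clean extracts may gain little. Validate with washed and unwashed aliquots spiked at the PCR stage with foreign DNA, calculating ΔCt = Ct with extract − mean Ct with water in the same run. Adopt washing if ΔCt drops and known positives are not delayed. Thereafter, dilute or repurify any negative extract with ΔCt above 1.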